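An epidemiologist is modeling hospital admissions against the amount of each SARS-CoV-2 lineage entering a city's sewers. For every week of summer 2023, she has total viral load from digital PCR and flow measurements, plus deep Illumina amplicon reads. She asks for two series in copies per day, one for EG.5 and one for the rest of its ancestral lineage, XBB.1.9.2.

**1. Why is multiplying total load by standard barcode estimates risky?**

The loads inherit any error in the shares. Real genomes differ from their lineage's root and can carry a neighbor's mutations, so a barcode fit may transfer copies between these groups and link admissions to the wrong one. More reads cannot repair the references, and bootstraps measure only sampling noise.

**2. How should she calculate the series?**

She should supply WEPP with reads, primer locations, a reference genome and that summer's full, lineage-labeled mutation-annotated tree. It chooses haplotypes from the tree and estimates their proportions. She then sums them into two exclusive groups, placing aliased descendants such as HK.3 under EG.5. Each group's load equals its summed proportion times total load.

**3. What should she verify before modeling?**

She should see whether indistinguishable haplotypes cross the groups, which would require a single combined series. She should also recover known proportions from simulated mixtures of real patient genomes. Simulating lineage roots would remove the very mismatch she needs to test.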